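A hasty reader sees a mouse's cortex brighten and then dim during running, and concludes that neurons were excited and then suppressed. Yet calcium-insensitive labels can do the same through cleared skull. Blood absorbs the light, and constricting vessels possibly cause the rise. Any signal gathered through tissue can carry that tissue's own optical changes.

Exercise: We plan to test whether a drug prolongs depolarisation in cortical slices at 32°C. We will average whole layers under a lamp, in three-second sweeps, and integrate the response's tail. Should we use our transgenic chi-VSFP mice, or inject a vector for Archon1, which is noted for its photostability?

Solution: A layer average also mixes indicator with surroundings, whose changes will be read as voltage. Here the counterpart of blood is probably fading autofluorescence, which emits instead of absorbing. A sinking baseline would cut Archon1's tail short and could obscure the prolongation.

Start with chi-VSFP. Photostability in individual laser-lit cells does not forecast drift in lamp-lit tissue, where Archon1 recordings tend to be dimmer and lose 4–5% in three seconds, against about 1% for chi-VSFP. Archon1 gives larger responses, and the evidence is slim, so verify the choice on your rig. Record matching unstimulated sweeps in each field, with and without drug, and subtract them before integrating. Check that this correction flattens an independent unstimulated sweep.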